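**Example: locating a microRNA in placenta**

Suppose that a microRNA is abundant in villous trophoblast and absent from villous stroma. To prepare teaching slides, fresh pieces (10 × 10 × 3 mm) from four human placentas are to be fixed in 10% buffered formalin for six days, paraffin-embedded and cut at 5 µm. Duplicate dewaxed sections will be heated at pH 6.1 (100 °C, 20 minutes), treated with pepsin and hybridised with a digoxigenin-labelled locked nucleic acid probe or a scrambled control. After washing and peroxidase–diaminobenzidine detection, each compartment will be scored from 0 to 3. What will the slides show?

The first consideration is whether the target remains available after six days in formalin. Formaldehyde adds groups to RNA bases and cross-links the surrounding protein, so prolonged fixation can reduce probe access. To change the outcome, however, it would have to push an abundant target almost to background. That is unlikely here. A microRNA is only about 22 nucleotides long and largely escapes the fragmentation that troubles longer transcripts, while fixation helps retain it in the section. Buffering limits acid damage, heating reverses many adducts, and pepsin opens the protein network. The locked nucleic acid probe also binds short targets very tightly. Fresh pieces only 3 mm thick will fix evenly, so some loss of intensity is possible, but loss of the pattern is improbable.

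A second consideration is brown colour arising without hybridisation. Placenta is rich in blood, and red cells and leukocytes can oxidise diaminobenzidine, which might make villous cores appear positive. To mislead, this staining would have to be mistaken for stromal expression. In practice, the routine hydrogen peroxide block removes most of it, and any remainder lies in recognisable blood cells and appears equally with the scrambled probe. Placental alkaline phosphatase and endogenous biotin do not contribute to a digoxigenin and peroxidase system of this kind.

The slides should therefore show a brown, mainly cytoplasmic rim of trophoblast around each villus, enclosing an unstained stromal core. Likely scores are roughly 2 to 3 for trophoblast and 0 for stroma in all four placentas, with the scrambled sections essentially blank in both compartments. The preparation should give clear teaching slides as planned.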